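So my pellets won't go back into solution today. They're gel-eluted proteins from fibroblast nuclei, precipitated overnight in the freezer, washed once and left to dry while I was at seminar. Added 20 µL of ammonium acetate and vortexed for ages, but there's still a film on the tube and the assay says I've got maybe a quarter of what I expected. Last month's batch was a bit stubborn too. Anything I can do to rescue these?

They're probably overdried, and the missing protein should still be in that film. Ammonium acetate is a poor solvent for precipitated nuclear proteins, so more vortexing won't help.

Spin the tubes and save the liquid. For denaturing LC-MS, add 5 to 10 µL of 80% formic acid chilled to −20 °C, pipette it over the film, and keep it cold for a couple of minutes. Dilute tenfold with cold water and run or desalt promptly, because concentrated formic acid formylates proteins as it warms, adding 28 Da. Try one tube first.

If the film survives, use 20 µL of 1 to 2% SDS with bath sonication and gentle warming. That's also the first choice for a gel or western, though MS will need another detergent cleanup. Neither route preserves native structure.

To check, run equal proportions of the saved liquid and the rescued material on a gel, since acid and SDS can upset protein assays. If both are weak, the loss happened during elution or precipitation, so check any gel pieces and supernatants you kept.

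As last month's batch was stubborn too, change the routine: wash twice, air-dry for just two to five minutes, and dissolve straight away, using the cold formic acid if it's for LC-MS. If you have to leave, park the pellets under the wash solvent in the freezer. If you're after intact histones and precipitated with acetone from basic SDS buffer, that can lose H1 and add +98 Da adducts, even in the cold. In that case, use 25% trichloroacetic acid for 30 minutes on ice next time, keeping cold acetone for brief washes only.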